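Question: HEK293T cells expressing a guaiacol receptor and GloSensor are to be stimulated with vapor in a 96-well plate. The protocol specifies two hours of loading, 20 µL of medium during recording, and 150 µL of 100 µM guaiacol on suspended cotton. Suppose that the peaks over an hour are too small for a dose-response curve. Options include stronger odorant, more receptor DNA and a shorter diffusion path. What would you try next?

Model answer: The protocol already favors delivery by keeping the responding cells under very little liquid. When a biological detector is run with minimal support, a small output may reflect its condition, however much stimulus reaches it. Pushing delivery harder then misses the problem or aggravates it.

Here, shortening the path means removing still more medium, which probably worsens drying, osmotic stress or substrate shortage. Extra guaiacol or DNA would relieve none of these, and the receptor might be abandoned as feeble.

The first move is to use more medium. Contrary to the diffusion argument, this assay gives roughly three times the peak at 50 µL that it gives at 20 µL. Repeat with 50 µL of loading medium, containing 4% GloSensor reagent, in every assay well, leaving the odorant and DNA unchanged. In separate wells at both volumes, add forskolin directly to the same final concentration. A poorer response at 20 µL would point to the cells or reporter. Judge improvement by background-subtracted peaks, because dim baselines inflate fold changes, and build the whole curve at 50 µL.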